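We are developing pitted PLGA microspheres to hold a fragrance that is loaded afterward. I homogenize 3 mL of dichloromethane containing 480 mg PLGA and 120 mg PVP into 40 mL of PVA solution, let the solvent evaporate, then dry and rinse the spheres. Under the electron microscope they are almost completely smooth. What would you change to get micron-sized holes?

The usual response is to add more PVP, but that leaves your 7.5% oil-to-water ratio uncorrected. For your blend, pores are widest near 2–2.5% and dwindle from 3%. Put just 0.8 mL of the same solution into your 40 mL bath. Do not cut back far enough to dissolve all the dichloromethane, since saturation is around 1–1.5%, and 1% gives submicron holes. This optimum has not been widely confirmed, so image spheres made with 0.6, 0.8, 1.0 and 1.2 mL before changing the blend.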